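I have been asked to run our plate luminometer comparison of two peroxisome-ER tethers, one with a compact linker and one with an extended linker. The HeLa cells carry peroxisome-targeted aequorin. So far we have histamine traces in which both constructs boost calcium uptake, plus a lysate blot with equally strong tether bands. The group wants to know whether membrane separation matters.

What can a well average tell me? These cells still have ACBD5 holding peroxisomes against the ER. Both constructs might improve existing contacts even if only one can replace lost ones. I therefore need each tether and a non-bridging control under both control and ACBD5 siRNA. I will give siRNA 72 hours and plasmids 24 hours before reading, then confirm depletion by blot and detachment by faster peroxisome movement.

Those equal bands do not show where the protein went. A new linker can alter delivery to peroxisomes and pull them toward the nucleus, where the ER may behave differently. I need to image sister wells and find DNA doses that give similar peroxisomal tether signal, checking nuclear distance too.

Then I will record baseline, peak and rise, repeat with cytosolic aequorin, and test the tether-by-depletion interaction across independent transfections. The evidence for this approach is narrow and the matching is untested, so a pilot comes first. Unless electron microscopy shows different gaps with comparable targeting, position, contact extent and cytosolic signals, I will call any difference a construct effect.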